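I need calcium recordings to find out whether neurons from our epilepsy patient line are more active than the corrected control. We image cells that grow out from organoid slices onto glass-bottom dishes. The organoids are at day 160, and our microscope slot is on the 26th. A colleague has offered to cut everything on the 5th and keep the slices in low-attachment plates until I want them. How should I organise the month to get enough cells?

Ask your colleague to cut on the 21st, and plate in that same session. Your cell yield depends on slices gripping the dish, and tissue that has floated since the 5th may never do so. Keep both lines intact meanwhile. Their centres may deteriorate, but dead cores generally detach and leave usable rings.

On the 20th, start an overnight treatment of the dishes with 0.1 mg/mL poly-D-lysine.

On the 21st, rinse and dry them. Apply equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV for an hour at 37°C, then rinse with saline. Cut 200–250 µm sections, let them recover for 1–3 hours, and plate them.

On the 23rd, refresh the medium and check that nothing drifts.

On the 26th, load your calcium dye and record. Stain afterwards so that astrocyte signals are not counted as neuronal. If you prefer a viral indicator, apply it to whole organoids on the 19th.

The tolerable delay is poorly defined. If your colleague can only cut earlier, first try that interval alongside freshly cut sibling tissue.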